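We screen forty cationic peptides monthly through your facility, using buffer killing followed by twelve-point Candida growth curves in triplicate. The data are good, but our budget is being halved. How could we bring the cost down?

I'd screen in growth medium first and save full curves for the best few.

1. Test all forty in RPMI at three concentrations, say 4, 16 and 64 µM, in duplicate with one 24-hour reading. That takes 240 wells instead of 1,440, plus controls.
2. Run your full triplicate curves on the top five to eight, bringing the total to about a third of your current wells.
3. Reserve buffer killing for those hits, since plating is laborious and buffer potency predicts activity in medium poorly.

Try these cutoffs on your existing data first to check that they keep your best peptides. If you need an MIC for everything, use eight-point duplicate endpoints instead. Have both options quoted, because savings depend on whether staff time or reader hours dominate your bill.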